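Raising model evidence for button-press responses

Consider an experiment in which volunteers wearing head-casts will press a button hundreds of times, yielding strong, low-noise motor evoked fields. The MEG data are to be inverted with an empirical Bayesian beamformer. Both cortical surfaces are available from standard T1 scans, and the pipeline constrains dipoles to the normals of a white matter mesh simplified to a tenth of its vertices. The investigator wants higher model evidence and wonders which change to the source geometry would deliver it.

Simplifying a mesh distorts its normals, so restoring them seems the natural repair. On the white surface, however, neither full-resolution nor patch-averaged normals raise the evidence appreciably. Link vectors, which span the cortex from a white vertex to the corresponding pial vertex, raise it in almost every individual. This advantage may reflect closer agreement with cortical columns.

The construction depends on preserving vertex pairs. Begin with surfaces that correspond point for point, and decimate only the pial one, discarding vertices until some 30,000 are left. Form the white mesh from the same vertex numbers and the same triangles. Meshes simplified independently no longer correspond and cannot supply the links.

For pair i, place the source at the white position wᵢ and assign it the unit vector (pᵢ − wᵢ)/‖pᵢ − wᵢ‖, where pᵢ is the pial position. Then recalculate the lead fields and repeat the inversion.

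For the button-press data, the investigator should leave the sources on the white surface and replace their normals with link vectors.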